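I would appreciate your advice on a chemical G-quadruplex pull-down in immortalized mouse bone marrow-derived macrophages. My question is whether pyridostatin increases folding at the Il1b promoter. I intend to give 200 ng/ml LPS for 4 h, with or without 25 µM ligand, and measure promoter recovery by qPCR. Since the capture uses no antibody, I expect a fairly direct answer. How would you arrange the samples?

Make ligand versus vehicle in unstimulated cells your primary comparison, and run your two LPS groups alongside it. In at least one immortalized mouse macrophage line, pyridostatin and LPS each increase Il1b promoter recovery separately, but together they give baseline recovery. Your proposed pair could therefore suggest that the ligand simply unfolds the promoter. Co-treatment also removes the ligand's increase in BG4 antibody staining, so changing the detection method offers no assured escape.

Treat all four groups for 4 h with equal solvent, and confirm viability in the combination. Normalize promoter recovery to each sample's input, then compare each group with vehicle across three independent experiments. If ligand alone fails to increase recovery, check the compound, dose and capture first.

Should the combination return to baseline, report it beside both single treatments. Transient stabilization followed by transcriptional shutdown is one conceivable explanation, but these samples cannot demonstrate it or tie cytokine loss to folding.

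Prepare four pull-downs per experiment, and base your stabilization claim on the pair without LPS.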